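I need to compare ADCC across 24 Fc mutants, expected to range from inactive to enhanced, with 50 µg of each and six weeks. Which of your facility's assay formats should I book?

Book a CD16a reporter assay for all 24, followed by primary NK killing on the best six or so. I can't confirm the facility's current formats or availability, so ask for those or their equivalents and reserve both now.

1. In week one, check concentration, aggregation and antigen binding, allowing about 15 µg each.

2. In weeks two and three, run the 158V reporter with ten fourfold dilutions from 3 µg/ml, in duplicate on two days. At 75 µl per well, 5 µg each is ample. Put wild type on every plate and include afucosylated and LALA-PG controls. Add the 158F reporter to separate enhanced variants.

3. In weeks four and five, test the shortlist and any mutants you intend to call inactive with three NK donors, at 5:1 for four hours, using flow cytometry or calcein release. Allow 10 µg each. Primary cells can be far more sensitive than cell lines, killing even with deglycosylated antibody at high doses. Your weak mutants may or may not behave similarly, so titrate them and LALA-PG up to 3 µg/ml against a no-antibody baseline.

4. Keep week six for repeats.

Go straight to primary NK cells if you need actual killing data for every mutant, using frozen aliquots from one prequalified donor for the screen. If reporter slots are unavailable, CD16a SPR is a reasonable first filter.

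Rank on both EC50 and maximum response, or area under the curve for weak mutants. Use wild type from the same expression system, because fucosylation differences can outweigh your mutations.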